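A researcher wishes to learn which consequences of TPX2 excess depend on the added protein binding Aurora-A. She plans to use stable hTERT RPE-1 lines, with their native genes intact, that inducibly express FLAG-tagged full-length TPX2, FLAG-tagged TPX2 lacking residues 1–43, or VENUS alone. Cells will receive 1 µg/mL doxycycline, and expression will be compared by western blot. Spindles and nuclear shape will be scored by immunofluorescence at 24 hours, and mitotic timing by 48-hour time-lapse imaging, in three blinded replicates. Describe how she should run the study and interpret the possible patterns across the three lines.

Let's draw TPX2 with its Aurora-A binding segment at the N terminus and its microtubule-binding and nuclear import regions further along. Deleting residues 1–43 removes the first and keeps the others. Could the truncated protein still associate with Aurora-A when overexpressed? To mislead us, it would have to recruit or activate enough kinase to reproduce the full-length effect. With the whole docking and activating segment gone, that is unlikely, even if both proteins sit on the same spindle. A FLAG pull-down from mitotic cells is a simple confirmation.

Native TPX2 is still there, binding Aurora-A in every line. That suits our question, which concerns binding by the added protein. Excess truncated protein might displace some native complex from microtubules, but we would expect that to show as reduced spindle Aurora-A relative to VENUS, which we can see in the same staining.

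So we run the study as planned, inducing all three lines alongside uninduced wells. We match the two TPX2 proteins by FLAG western and compare cells of similar FLAG intensity. At 24 hours we score spindles, nuclear shape and spindle Aurora-A, and in the movies we time nuclear envelope breakdown to anaphase and record each cell's fate.

We then read each phenotype against VENUS. If only full-length TPX2 produces it, it depends on the added protein binding Aurora-A. If both constructs produce it equally, it doesn't require that binding, although it may still need endogenous Aurora-A activity. If the truncation gives a weaker effect at matched expression, binding contributes without being essential. If the truncation gives a stronger or unique effect, we suspect interference with the native complex. Anything seen equally in all three induced lines points to doxycycline or the expression system. Spindles, timing and nuclear shape may well fall into different categories.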